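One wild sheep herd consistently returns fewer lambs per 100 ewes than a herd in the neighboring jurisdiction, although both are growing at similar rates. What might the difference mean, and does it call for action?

My best bet is a difference in how the herds are surveyed, and by itself the gap doesn't call for management action. If both really grow at similar rates, either the lamb deficit isn't real or something offsets it.

- The ratios may measure different things. Counting yearling females or young rams as ewes lowers the figure: 40 lambs per 100 adult ewes becomes 32 if another 25 young animals enter the denominator. Even crews that list yearlings separately often log an unknown, varying share as ewes. Late winter surveys also return fewer lambs than summer ones, and aerial and ground crews miss different proportions.
- Better survival may compensate. Sheep population growth is more sensitive to adult ewe survival than to lamb production. Ten fewer recruits per 100 ewes means only about five fewer females, which roughly five percentage points of ewe survival can offset.
- Removals or movements may differ. The neighbors may lose their extra recruits to ewe harvest, translocation or emigration, or the herd with fewer lambs may be gaining immigrants.
- The growth rates may differ more than you can detect. A few noisy counts can easily hide a gap of two or three percentage points a year.

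Start with a call between the two survey biologists to compare dates, methods, class definitions and removals. Then recalculate both series from the raw counts as lambs / (ewes + all yearlings of either sex), with confidence intervals, because mistaking yearlings for ewes cannot change that ratio. Compare trends in ewe numbers too, since ram harvest can distort totals. If the gap remains unexplained, have one crew classify both herds in the same month. Collaring ewes to measure survival is the fallback, worthwhile if a harvest or translocation decision depends on it.

I would act if the ratio starts falling, ewe counts decline, or late winter ratios stay below roughly 20 to 25 per 100 for several years. Coughing sheep or sudden summer lamb losses warrant prompt testing for pneumonia. If the gap proves real, be cautious with ewe removals, because that herd will replace losses more slowly.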